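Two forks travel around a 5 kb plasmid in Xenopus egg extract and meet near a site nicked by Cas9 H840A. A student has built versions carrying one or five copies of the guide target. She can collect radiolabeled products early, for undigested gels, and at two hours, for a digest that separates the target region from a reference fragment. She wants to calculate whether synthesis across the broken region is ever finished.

Choose the single-target plasmid. Five targets break most molecules but can suppress completion, and no calculation recovers repair that the substrate prevented. Lingering Cas9 is the suspected, unproven cause.

One target leaves many plasmids unbroken, so derive their contribution.

1. Start with N replicated plasmids, of which a fraction f collapse. Each collapse produces one linear daughter and one circle, while every other plasmid produces two circles.
2. The early signals are thus L = fN and C = (2 − f)N, which rearrange to f = 2L/(L + C).
3. Without repair, only the circles supply an intact spanning fragment. Relative to 2N control daughters, that is 1 − f/2.

If f were 0.3, she would see 85% of control signal with no repair whatsoever.

She should extract the late samples with phenol–chloroform, since columns lose large repair products. After digestion, she divides the target-to-reference ratio by that of a nuclease-dead control. Completion means exceeding the baseline, adjusted for replication efficiency. The margin is narrow and noisy, so about six replicates are appropriate.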